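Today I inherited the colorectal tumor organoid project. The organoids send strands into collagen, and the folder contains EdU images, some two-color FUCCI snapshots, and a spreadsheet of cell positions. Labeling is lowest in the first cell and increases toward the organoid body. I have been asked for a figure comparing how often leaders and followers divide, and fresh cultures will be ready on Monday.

EdU tells me where DNA gets copied. If G2 cells then overtake their neighbors, leaders could still divide most, and FUCCI would blur that by lumping S with G2.

I need G2/S per rank, so I'll count cells with cytoplasmic cyclin B1 but no phospho-histone H3 against EdU-positive cells. I'll also fix straight after 15- to 120-minute pulses. Drift predicts higher ratios in front, with older, EdU-free G2 cells farthest forward. Since not every lab sees this, I'll check by recording divisions per cell-hour for leaders and followers.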